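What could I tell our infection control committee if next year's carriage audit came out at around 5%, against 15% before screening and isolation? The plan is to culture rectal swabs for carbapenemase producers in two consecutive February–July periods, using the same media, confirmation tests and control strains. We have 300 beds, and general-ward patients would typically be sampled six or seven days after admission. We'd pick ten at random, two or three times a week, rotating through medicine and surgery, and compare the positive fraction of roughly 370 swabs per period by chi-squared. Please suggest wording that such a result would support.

Let's follow a swab from patient to result. The tip retains some organisms, transport lets others die or multiply, and selective medium can suppress weak carbapenemase producers before confirmation ever sees them. But we use the same methods in both periods. To manufacture this fall, recovery would have to drop by two thirds, which is unlikely.

Next, we might swab a long-staying carrier more than once. We have about 56 positives against 19, giving a chi-squared near 20, so repeats would need to inflate the variance roughly fivefold to erase significance. Drawing 20 to 30 patients weekly across a 300-bed hospital, typically a week into their stay, should produce far too few repeats for that. We can check by counting each patient once.

Finally, we consider who can be picked. Excluding isolated carriers would lower the figure without preventing any carriage. Explaining the whole fall would mean losing about 70% of carriers from our lists, which requires wholesale removal rather than isolation on their wards. We should keep them eligible under their original service wherever they are nursed.

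We could then tell the committee: "Rectal carriage of carbapenemase producers among sampled medical and surgical inpatients fell from 15% to 5% after screening and isolation were introduced, a reduction of 10 percentage points (95% confidence interval approximately 6 to 14; p < 0.001). Season, sampling and laboratory methods were matched. This is consistent with a benefit from the programme, although a before-and-after audit cannot exclude other changes, such as fewer patients arriving colonised."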